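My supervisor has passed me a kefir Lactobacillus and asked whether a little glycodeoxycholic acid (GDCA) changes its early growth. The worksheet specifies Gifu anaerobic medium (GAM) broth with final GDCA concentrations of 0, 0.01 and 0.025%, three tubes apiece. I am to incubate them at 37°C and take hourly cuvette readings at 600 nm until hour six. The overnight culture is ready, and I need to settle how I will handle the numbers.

Above all, I need to compare each treated reading with a bile-free control from the same starter at the same hour. I'll therefore inoculate all nine tubes equally from one well-mixed culture and always sample them in the same order.

Does pairing GDCA with GAM call for anything special? At 0.1%, those cultures can slowly turn solid until no proper sample can be drawn, and the remedy is to come down to 0.05%. My highest dose is only half of that reduced level, so the worksheet can stand. The exact boundary is poorly established, but I'll see how the broth flows whenever I fill a cuvette anyway.

That leaves an ordinary growth curve. I'll prepare a sterile blank for each concentration, subtract it, and calculate 100 × treated OD600 / control OD600. Then I'll plot the means and their spread over time. If the percentages fall as the dose rises, I'll describe that as reduced growth. I would want colony counts before saying that any cells had died.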